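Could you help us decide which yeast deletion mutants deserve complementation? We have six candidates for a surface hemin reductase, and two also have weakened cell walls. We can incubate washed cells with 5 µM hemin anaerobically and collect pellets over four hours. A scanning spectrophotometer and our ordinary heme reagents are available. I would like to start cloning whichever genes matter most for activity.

Your ranking depends on how you recover hemin from those pellets. Ordinary heme reagent contains 40% pyridine, which drives the ferrous signal upward when it touches cells. Lysis is the likely, unproven explanation, so a fragile mutant could look active despite lacking the reductase.

1. Stay anaerobic, deoxygenate fresh reagents and leave out ferricyanide.
2. Give each pellet just 1–2 minutes in 600 µL of **10% pyridine in 0.2 M NaOH**, then centrifuge immediately at full speed.
3. Move 500 µL of cleared extract into 125 µL PBS plus 375 µL of 40% pyridine in 0.2 M NaOH. Pyridine thus reaches 20% away from the cells.
4. Seal 900 µL and record 500–600 nm four times within 15 minutes. Watch the wall mutants for upward drift.
5. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan. Percent reduced is 100 × A557 before / A557 after, using baseline-corrected values.

Rank strains by slope against incubation time, because some heme already appears reduced at time zero. Complement those with reproducibly shallower slopes than the parent.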